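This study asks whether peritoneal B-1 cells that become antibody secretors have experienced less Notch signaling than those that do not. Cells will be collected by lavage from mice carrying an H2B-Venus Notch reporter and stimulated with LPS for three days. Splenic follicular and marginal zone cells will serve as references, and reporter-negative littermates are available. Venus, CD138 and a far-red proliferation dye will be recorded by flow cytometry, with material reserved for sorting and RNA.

The primary analysis will compare Venus across CD138 levels within a single division peak. We will divide each adequately populated peak into CD138-negative, intermediate and high bins, apply one Venus threshold, and report the reporter-low fraction per mouse. In splenic cultures this fraction rises with CD138. Simply multiplying fluorescence by two for every division could therefore assign a weak signaling history to cells because they differentiated.

Four supporting analyses will guide interpretation.

1. We will inspect every subset before culture. For bimodal histograms, we will gate at the valley and report the dim percentage and bright-peak median separately. About half of marginal zone cells should be dim. Such cells retain high Hes1 and show more Ki-67, Irf4 and Blimp1, so fluorescence may understate signaling in the likeliest secretors.

2. We will plot Venus against the proliferation dye after stimulation. In the splenic references, most cells should fade with division while a few remain bright.

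3. We will measure Hes1 and Dtx1 in bright and dim fractions before and after culture. High expression in dim cells will prevent us from calling them unsignaled, although it cannot prove ongoing signaling because other pathways regulate these genes. A joint fall in Notch2 and target transcripts will support real shutdown.

4. We will culture sorted bright and dim founders separately. After background subtraction, dilution predicts F0/2^n, where F0 is starting fluorescence and n is division number. Lower values will suggest extra loss, and higher values new synthesis. Only generations predicted to exceed background will count. This proposed control addresses whether already dim founders simply differentiate more readily.

These expectations rest on correlative evidence from one reporter line, and no mechanism of loss is established. B-1 cells need their own validation, so we will measure both the direction and size of the effect before inferring their history.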